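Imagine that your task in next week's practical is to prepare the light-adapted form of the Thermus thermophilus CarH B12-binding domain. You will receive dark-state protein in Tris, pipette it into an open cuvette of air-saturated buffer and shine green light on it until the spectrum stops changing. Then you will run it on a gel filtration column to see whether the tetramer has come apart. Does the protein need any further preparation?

Now, you may remember that this domain loses Co(I) more quickly in Tris than in phosphate. That matters when you have excluded oxygen and want Co(I) to stay around. But look at your cuvette, which is open and full of aerated buffer. Oxygen will remove any Co(I) within milliseconds, whichever buffer you choose, so a slow anaerobic decay has no chance to contribute. Besides, what you want is the light-adapted protein. Leave it in Tris, illuminate it until the spectrum settles, and load your column.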